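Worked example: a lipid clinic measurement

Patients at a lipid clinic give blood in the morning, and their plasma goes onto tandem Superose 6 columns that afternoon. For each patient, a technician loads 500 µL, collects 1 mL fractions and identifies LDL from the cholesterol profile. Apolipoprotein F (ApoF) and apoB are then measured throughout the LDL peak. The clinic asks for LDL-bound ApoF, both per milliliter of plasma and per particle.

The LDL fractions supply everything this calculation needs. They would be insufficient if the plasma had spent many months at −80°C, because ApoF slowly detaches from LDL under those conditions and emerges at roughly 96 kDa. For such material, the analyst adds that peak to the LDL peak. The clinic's plasma was separated on the day of collection, so there has been no storage in which this could happen.

First, multiply the ApoF concentration of each LDL fraction by its 1 mL volume and add the products. Keep the neighboring 470 kDa HDL-associated peak out of the total. Divide by the 0.5 mL loaded to obtain the plasma concentration.

Next, total the apoB over the same fractions, convert both protein amounts to moles, and divide ApoF by apoB. Since each LDL particle contains one apoB molecule, this ratio is the average number of ApoF molecules per particle.

For orientation, people with normal lipids have around 1 µg/mL of LDL-bound ApoF. Both results can be reported as direct measurements.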